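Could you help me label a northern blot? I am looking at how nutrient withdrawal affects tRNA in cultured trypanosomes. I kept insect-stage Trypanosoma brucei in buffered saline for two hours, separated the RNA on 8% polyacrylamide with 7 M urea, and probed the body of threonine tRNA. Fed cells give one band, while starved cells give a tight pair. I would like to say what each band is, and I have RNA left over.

Identify the bands by their 3′ ends before labeling them. In this system, threonine tRNA lacking its CCA tail runs above intact tRNA despite being three nucleotides shorter, so labeling by size would mislead you.

Deacylate your leftover RNA and split it. Ligate an adapter to one portion using a splint that requires complete CCA, and omit ligase from the other. Blot them side by side. Only intact tRNA should shift, so expect the lower band to move and the upper to stay. Finalize the labels once tail sequencing and a refeeding time course agree.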